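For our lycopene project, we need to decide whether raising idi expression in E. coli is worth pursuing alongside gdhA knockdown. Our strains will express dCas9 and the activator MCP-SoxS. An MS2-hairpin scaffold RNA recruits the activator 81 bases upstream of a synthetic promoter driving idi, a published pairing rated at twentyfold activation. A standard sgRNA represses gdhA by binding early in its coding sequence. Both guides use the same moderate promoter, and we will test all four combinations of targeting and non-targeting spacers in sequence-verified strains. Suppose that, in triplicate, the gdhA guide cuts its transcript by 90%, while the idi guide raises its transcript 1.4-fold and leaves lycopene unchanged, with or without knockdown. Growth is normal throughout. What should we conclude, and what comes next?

Flat lycopene tempts me to drop idi, but we intended a twentyfold increase and got 1.4-fold. That barely tests whether more isomerase helps. I need to understand where the activation went.

The cells make dCas9, and the 90% knockdown shows that it works. Bacterial activation is very sensitive to target position and spacer folding, but this is a published pairing in verified strains, so neither is my first suspect. Normal growth argues against serious toxicity. Native idi transcripts could dilute the measured fold change, and MCP-SoxS could be scarce. Those remain possible, though nothing here points specifically to them.

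Now I follow the two RNAs. They come from the same promoter, but that does not give them equal lifetimes or equal success in loading dCas9. The scaffold has an added hairpin and may accumulate or load less well than the standard sgRNA. Once loaded, dCas9 holds its guide tightly. If the protein is limiting, the sgRNA could take most of it, leaving strong repression and little activation, though labs have reported mixed results on this effect.

At first, the equally poor activation without knockdown seems to exclude that. But that strain still makes a non-targeting sgRNA, which occupies dCas9 just as well without having a gene to repress. All four combinations contain the competitor. Our design removes gdhA repression without ever removing competition, so it would give exactly this pattern. The published rating need not hold with a second guide present.

I think competition is the likeliest single explanation, though it is unproven. I would therefore delete the sgRNA cassette entirely and measure idi transcript with targeting and non-targeting scaffolds, alongside the existing strains. If activation returns, I would lower sgRNA expression until both functions work and then repeat the lycopene comparison. If it does not, I would drive idi from an ordinary inducible promoter, with and without knockdown, to answer the metabolic question directly.

My conclusion, held with confidence, is that idi has not yet had a fair test. It stays in the project, and the strain without an sgRNA gets built next.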